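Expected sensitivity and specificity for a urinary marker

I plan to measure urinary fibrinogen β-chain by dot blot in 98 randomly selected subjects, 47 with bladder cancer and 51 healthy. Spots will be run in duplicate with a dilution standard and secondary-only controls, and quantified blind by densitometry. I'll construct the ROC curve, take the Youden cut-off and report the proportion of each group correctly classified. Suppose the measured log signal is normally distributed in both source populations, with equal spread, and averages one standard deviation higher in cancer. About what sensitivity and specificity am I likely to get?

You should expect about 70% for each. With two normal distributions of equal spread, the best Youden cut-off lies midway between the means, here half a standard deviation from each. The proportion of each group on the correct side is then Φ(0.5), or 69%. The corresponding area under the ROC curve is Φ(1/√2), about 0.76.

You will be choosing the cut-off and scoring it on the same 98 people, so it is reasonable to ask how much of the apparent accuracy will be luck. That becomes serious when many markers or model terms are searched, or when the groups are tiny. You have one prespecified marker, one threshold and about 50 people per group, which leaves little room to fit noise. Picking the best point on a slightly jagged ROC curve will flatter the average of sensitivity and specificity by roughly three or four percentage points. The true optimum is also broad. If your cut-off missed the midpoint by 0.3 standard deviations, it would give about 79% on one measure and 58% on the other in new subjects, still averaging about 68%. The performance would therefore hold up in fresh samples from the same populations.

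Ordinary sampling variation is larger than that optimism. At a fixed cut-off, each proportion has a standard error of about 6.5 points, giving a 95% interval of roughly 13 points either way. Movement of the chosen cut-off also trades one measure against the other, so a lopsided pair such as 80% and 65% would be unremarkable.

The straightforward expectation holds. You will most likely report sensitivity and specificity averaging in the low 70s, corresponding to roughly 34 of 47 cancers and 37 of 51 healthy subjects correctly classified, with underlying performance close to 69% for each.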